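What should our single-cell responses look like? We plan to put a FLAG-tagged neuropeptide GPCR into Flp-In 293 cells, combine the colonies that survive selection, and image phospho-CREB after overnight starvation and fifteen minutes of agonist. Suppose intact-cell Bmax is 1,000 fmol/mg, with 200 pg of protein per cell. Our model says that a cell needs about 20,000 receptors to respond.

You want the fraction above a threshold, and your inputs provide only a mean. Any mean is compatible with many distributions, particularly when membership of the population depends on some other trait. Picturing everyone near the centre erases both the empty individuals and the heavily loaded ones.

Your mean is 0.602 × 1,000 × 200, or about 120,000 receptors. A narrow distribution would put virtually every cell above threshold. But the same Bmax fits a pool in which half have none and the rest average 240,000. Expecting a universal response, you would read that as defective signalling.

The narrow picture doesn't follow from Flp-In integration and survival in antibiotic. Some receptors do give uniform pools, but expression can also vary from undetectable to very high. The cause is unidentified, and there is no typical spread that I can offer you.

Report a range of predictions until you have measured the shape. Keep the mean at 120,000, set the negative fraction f to 0, 0.25 and 0.5, and give expressers a mean of 120,000/(1 − f), with CVs from 0.35 to 1.5. Since these test cases give different answers, you need the measurement. Stain FLAG in the compartment your radioligand reaches, subtract parental background, scale the intensities to average 120,000, and count the share above 20,000.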